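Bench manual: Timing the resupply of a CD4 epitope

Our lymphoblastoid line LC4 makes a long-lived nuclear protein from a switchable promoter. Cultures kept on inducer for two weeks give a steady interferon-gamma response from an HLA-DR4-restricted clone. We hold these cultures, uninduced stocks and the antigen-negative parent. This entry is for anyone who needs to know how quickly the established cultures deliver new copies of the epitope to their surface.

1. Strip PBS-washed, presenting cells for 20 minutes on ice in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1. This can erase even class II recognition, whereas fresh induction adds days of protein accumulation.
2. Neutralise with medium, wash and reculture with inducer, so that survivors present again.
3. Fix samples immediately and over several days, alongside unstripped cells, to halt recovery before T cell testing.
4. Plot (stripped − background)/(unstripped − background), using the parent as background. Confirm a near-zero start and good viability, since epitopes may differ.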